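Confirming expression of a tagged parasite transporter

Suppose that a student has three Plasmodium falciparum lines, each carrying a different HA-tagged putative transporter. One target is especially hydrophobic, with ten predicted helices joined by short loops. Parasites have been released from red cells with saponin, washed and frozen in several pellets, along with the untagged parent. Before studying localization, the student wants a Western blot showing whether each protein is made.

The first blot should include a room-temperature aliquot of every lysate. Membrane proteins are commonly incubated at 37°C because boiling in SDS can aggregate them, yet even 37°C can abolish a weak band. Such a false negative is convincing because the loading control and other transporters may look normal. Temperature must therefore be chosen protein by protein.

1. Treat the washed pellet with DNase I before introducing SDS. Without this step, unheated lysates remain viscous.
2. Combine with an equal volume of 2× Laemmli buffer at room temperature. The final mixture contains 2% SDS and 5% β-mercaptoethanol.
3. Make two aliquots before applying any heat. Incubate for about 45 minutes, one at room temperature and one at 37°C. Where only one condition is possible, use room temperature.
4. Run equal amounts in neighboring lanes, with the untagged parent prepared in both ways. Include a long exposure and select the treatment that yields the clearest specific band.

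When a warmed sample has already given a blank lane, expression remains unconfirmed until a fresh pellet has been tested at room temperature. The old sample is unsuitable because aggregation may be permanent. Only if the repeat also fails should attention turn to immunofluorescence, alternative extraction or transfer conditions, and verification of the construct and transcript.

Band positions also need care. A membrane protein may migrate about 20–25% below its calculated mass, so an intact 60 kDa transporter could appear at 45–48 kDa. Gentle preparation can also preserve dimers. To examine a band at twice the expected mass, heat a separate aliquot to 80–85°C. A dimer is supported if the upper band disappears while the monomer remains.

Evidence for recovery at room temperature is narrow, and aggregation is an unproven explanation. The paired lanes show whether it helps a given target. Soluble proteins generally need no such comparison.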